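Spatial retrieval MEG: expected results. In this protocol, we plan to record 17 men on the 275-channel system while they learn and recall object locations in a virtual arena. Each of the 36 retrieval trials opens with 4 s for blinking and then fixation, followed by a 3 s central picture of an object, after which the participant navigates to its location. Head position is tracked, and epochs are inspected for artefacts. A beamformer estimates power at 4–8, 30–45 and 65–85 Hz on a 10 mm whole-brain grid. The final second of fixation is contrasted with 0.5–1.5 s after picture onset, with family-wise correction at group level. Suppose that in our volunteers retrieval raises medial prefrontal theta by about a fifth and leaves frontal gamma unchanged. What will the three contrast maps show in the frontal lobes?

Let's sit with one volunteer through a trial. He finishes navigating, blinks, settles on the fixation point and sees an object. Half a second later he is recalling its location, with navigation still at least 1.5 s beyond the end of our window. We are therefore sampling retrieval. Could theta from the previous trial inflate our baseline? It would have to persist near retrieval strength through several seconds of rest to erase the effect, so slight dilution is more plausible.

His eyes also respond to the picture. Each small saccade produces a brief muscle spike that can survive inspection and leak into orbitofrontal estimates as broadband gamma. However, saccades are first suppressed and then rebound at roughly 200–400 ms, mostly before our window opens. He may keep inspecting the object, but it is central, and one or two extra spikes of roughly 20 ms occupy only a few percent of our second. The beamformer further attenuates them away from the orbits. A weak residue at the lower frontal edge is possible, but a corrected group cluster is less likely.

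We should expect a broad medial prefrontal increase at 4–8 Hz, probably somewhat below a fifth after noise and spatial blurring, and significant if reasonably consistent across the men. The 30–45 and 65–85 Hz maps should show no significant frontal change. If gamma does appear just behind the eyes, we should check it against saccades before calling it cortical.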